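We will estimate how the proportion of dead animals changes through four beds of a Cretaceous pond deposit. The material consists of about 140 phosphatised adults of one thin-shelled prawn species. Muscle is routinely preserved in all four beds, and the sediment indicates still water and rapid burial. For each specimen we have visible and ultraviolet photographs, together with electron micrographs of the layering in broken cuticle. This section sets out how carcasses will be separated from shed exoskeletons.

Specimens containing body muscle will be scored as carcasses. Because these beds routinely preserve muscle, cuticle-only specimens will be scored as probable moults, with a missing carapace adding support only where the body is otherwise articulated. This scheme is workable, although its accuracy is not established.

Endocuticle lamination will not determine any score. Limited evidence from one freshwater species shows that thin-shelled prawn moults can retain even the fine inner laminae, so using them could inflate our death counts. Specimens offering only lamination will be reported as indeterminate for each bed.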